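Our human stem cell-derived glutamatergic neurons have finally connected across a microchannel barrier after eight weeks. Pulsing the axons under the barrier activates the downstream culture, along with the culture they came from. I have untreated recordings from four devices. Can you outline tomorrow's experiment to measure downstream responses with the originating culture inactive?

Silence that culture at its synapses, so its axons can still be stimulated. Skip tetrodotoxin: even with opposing flow it can abolish most evoked responses, likely by creeping under the barrier, while downstream spontaneous activity appears untouched.

Take a fresh baseline, raise the downstream level by about 2 mm, and apply CPP with CNQX upstream, both at 50 µM. After 20 minutes, deliver the same pulses. Success means losing the upstream response and retaining the downstream one. Try one device first, because this advice rests on limited work in mouse neurons.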